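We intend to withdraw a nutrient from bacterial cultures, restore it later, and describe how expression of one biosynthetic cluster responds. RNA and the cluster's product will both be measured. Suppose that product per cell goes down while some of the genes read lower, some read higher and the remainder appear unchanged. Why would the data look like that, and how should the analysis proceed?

This pattern occurs in RNA-seq of the microcystin cluster in one cultured Microcystis strain under nitrogen deprivation. The increases can be smaller than twofold and disappear within roughly two days of refeeding. For our system, neither agreement nor disagreement will be presumed, because a lone marker could overlook the response or reverse its apparent direction.

No explanation has been demonstrated. Transcription might start inside the cluster or stop early, or parts of the RNA might decay at different rates. It is also possible that all the mRNAs decline, with antisense RNA raising some unstranded counts and small declines escaping detection.

The following design is sample-intensive, and its performance relative to reduced panels or schedules has not been evaluated.

1. We will maintain three deprived and three control cultures, treating the culture as the unit of replication.

2. RNA, product per cell and a stress indicator will be sampled together at a fixed time each day.

3. Sampling will extend through recovery, since a gene can remain low after the product has returned.

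4. Libraries will be strand-specific, and only sense reads will count toward each gene's mRNA.

5. For every cluster gene on every day, we will estimate the log2 ratio of normalized counts in deprived cultures to same-day controls, with a confidence interval. Genes will not be pooled into a cluster score, in which opposing changes could cancel.

6. Each gene's estimates will be plotted on the same time axis as product per cell and the stress indicator. An interval spanning zero will be described as no detectable change in that particular gene.

7. Divergent readings will be reported without assigning a mechanism.

Our pathway conclusions will rest on the complete set of genes and the product. We will adopt a single marker for later work only if it tracks both in this strain, treatment and period.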